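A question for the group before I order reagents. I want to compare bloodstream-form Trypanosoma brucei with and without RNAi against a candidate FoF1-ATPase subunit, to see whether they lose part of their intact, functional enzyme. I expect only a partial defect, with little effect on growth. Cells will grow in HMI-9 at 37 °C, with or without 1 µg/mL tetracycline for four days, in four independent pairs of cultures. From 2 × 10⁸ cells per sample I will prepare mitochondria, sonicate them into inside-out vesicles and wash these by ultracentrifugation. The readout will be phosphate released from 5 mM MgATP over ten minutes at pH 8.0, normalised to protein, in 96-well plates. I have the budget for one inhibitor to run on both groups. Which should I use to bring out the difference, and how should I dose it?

Phosphate release reports every ATP-hydrolysing activity in the preparation, so the inhibitor has to define which part I count as intact enzyme. Azide acts on F1 whether or not it is properly coupled to Fo. Oligomycin acts in Fo and stops hydrolysis only when the two are functionally connected, which is the property I care about.

Could washing make that distinction unnecessary? It should remove soluble F1 released by failed assembly, but incomplete complexes could stay on the membrane and go on hydrolysing ATP. Azide would count those as normal and could hide the defect. Unrelated ATPases and spontaneous ATP breakdown will also contribute phosphate, but should largely cancel between wells with and without oligomycin. I should compare that absolute difference per milligram of protein, since percentage inhibition also depends on the background.

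A low dose is tempting because cells with less enzyme can be hypersensitive in a growth assay. That depends on using up their spare capacity, however, and I am measuring activity directly. Partial inhibition would only shrink my signal and make it depend on the ratio of drug to membrane. I want saturation, without a large excess that might affect other ATPases. The weak growth phenotype is no obstacle, since a partial loss can be measurable well before it limits growth.

The rate also responds to the proton gradient. Sealed inside-out vesicles build up a back pressure that slows hydrolysis, so leakier RNAi vesicles could mask a loss of enzyme. Sonicated vesicles may already be leaky enough, but a little uncoupler, typically 1 µM FCCP, in every well removes that risk for negligible cost. Because trypanosome sensitivity need not match the mammalian enzyme's, I will also locate the plateau with a short titration on both groups, perhaps 0.1 to 10 µg/mL, at the protein concentration I intend to use.

I am confident in the choice of inhibitor, though the size of the defect remains open. I will order oligomycin, preincubate both groups at the lowest dose that saturates both, and compare oligomycin-sensitive activity against matched vehicle wells across the four culture pairs.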